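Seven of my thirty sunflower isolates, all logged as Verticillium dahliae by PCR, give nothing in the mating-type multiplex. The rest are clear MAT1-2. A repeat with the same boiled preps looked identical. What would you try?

I'd suspect the boiled preps, which carry inhibitors and store poorly. Repeating with the same ones wouldn't reveal that. Misidentification is also possible if you used Df/Dr, which can give the same band from the lookalike Gibellulopsis nigrescens.

1. Run the seven neat and at 1:10 with both universal ITS primers and the multiplex, alongside a working prep and water. Rescue by dilution means inhibition. If ITS fails throughout, extract fresh DNA from young mycelium.
2. If only ITS works, sequence that product and compare it with authenticated Verticillium and G. nigrescens references. Repeating Df/Dr won't settle their identity.
3. While waiting, run each mating-type pair separately on clean DNA, with a known MAT1-1 control. Your MAT1-2 results don't show that the MAT1-1 primers work, so these seven could be that type. Replace that pair if the control fails.

Record them as presumptive V. dahliae, mating type undetermined, meanwhile.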